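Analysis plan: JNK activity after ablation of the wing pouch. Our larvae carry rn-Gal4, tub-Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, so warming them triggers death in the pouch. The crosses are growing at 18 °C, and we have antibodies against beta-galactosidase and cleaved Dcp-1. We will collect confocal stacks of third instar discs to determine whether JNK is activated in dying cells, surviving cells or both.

The induction schedule largely determines which cells appear positive, so we will settle it before scoring. The reporter appears hours after caspase activation, and dissecting straight after a short pulse would miss the response. It is also depleted late in apoptosis, probably by the death process itself. An overnight pulse plus recovery could therefore make the response seem exclusive to survivors. We will accept less killing to keep the reporter visible in dying cells.

1. We will shift larvae to 30 °C for 6 h, return them to 18 °C for 6 h, and dissect 12 h after the first shift.
2. Because this starting schedule comes from ptc-Gal4, we will also fix discs after 0, 12 and 24 h of recovery. Identically shifted larvae lacking hid will provide each baseline.
3. We will outline the driver domain using GFP, which persists through recovery, and score caspase independently. Reporter signal will be recorded for dying cells, survivors inside the domain and cells outside it.
4. If caspase is active but the reporter is at baseline, we will extend recovery first. If death is extensive and only survivors are labeled, we will shorten the pulse before calling dying cells negative.
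5. We will make the final map at a schedule that allows reporter accumulation before dying cells lose it. Labeled survivors inside the domain will not count as proof of signaling from neighbors, since they may be responding to their own Hid.

The starting times rest on qualitative imaging of a few schedules, which did not separate pulse length and cooling from total elapsed time. Our recovery series will check them for this driver, and every reported map will state its schedule.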